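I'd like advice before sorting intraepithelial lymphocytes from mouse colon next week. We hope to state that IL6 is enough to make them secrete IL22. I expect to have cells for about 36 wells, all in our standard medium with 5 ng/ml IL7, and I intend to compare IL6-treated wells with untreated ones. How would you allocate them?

Put half of them in IL7-free medium, because your claim rests on those wells. IL7 increases IL6-driven IL22 in the mouse EL4 line while producing none on its own, so an untreated well cannot correct for it. That may or may not carry over to your cells.

Wash the cells and set up six conditions: vehicle, 5 ng/ml IL7, 10 ng/ml IL6, both cytokines, and a known IL22 inducer with and without IL7. Triplicates harvested at 24 and 48 hours will fill your 36 wells. Count live cells, run a calibrated ELISA and express IL22 per live cell. Now set IL6 minus vehicle beside both cytokines minus IL7.

If the cells remain healthy and the increases are equal, you can return to constant IL7 at this dose and subtract on a per-cell basis. If IL7 gives the bigger increase, present the two separately. If withdrawal leaves them dying, keep IL7 and report a response conditional on it. Say that IL6 is enough only if healthy cells respond without IL7.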